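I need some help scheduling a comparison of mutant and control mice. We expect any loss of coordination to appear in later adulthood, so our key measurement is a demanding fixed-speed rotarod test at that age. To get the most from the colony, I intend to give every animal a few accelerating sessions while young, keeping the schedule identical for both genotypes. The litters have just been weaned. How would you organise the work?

Set aside littermates of both genotypes now, and make the late fixed-speed session their first motor test. This matters more than anything else in the schedule. Even a few accelerating runs may teach impaired mutants enough to match controls across a demanding range of speeds. An identical schedule doesn't cancel the effect, since one genotype may benefit more.

Allocate mice at random, within genotype and sex, to early sessions or none. Log every trial and the age at which it occurred. Test everyone at the same later age, and look at trials and sexes separately before combining them.

Then estimate the interaction between genotype and experience from the mean latencies, with a confidence interval:

(naive control − naive mutant) − (trained control − trained mutant).

A clearly positive value means that training narrowed the deficit. The evidence for masking is thin and its duration is uncertain, so this checks it in your own line.

If you cannot reserve animals, add an unfamiliar rod with rapid reversals alongside the final test, and report any fixed-speed null as coming from trained mice.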